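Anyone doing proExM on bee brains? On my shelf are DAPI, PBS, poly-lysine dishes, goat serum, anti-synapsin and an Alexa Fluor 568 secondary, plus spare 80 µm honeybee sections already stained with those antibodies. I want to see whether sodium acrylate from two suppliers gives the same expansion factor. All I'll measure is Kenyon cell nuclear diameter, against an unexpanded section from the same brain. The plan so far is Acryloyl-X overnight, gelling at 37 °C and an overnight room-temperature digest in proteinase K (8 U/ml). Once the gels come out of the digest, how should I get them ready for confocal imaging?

Proteinase K will have chopped up much of the protein in these sections, including the antibodies, although Acryloyl-X should retain a useful share of the Alexa Fluor 568. I don't need that signal to be bright, because synapsin marks the neuropil and serves only to locate the calyces. The measurement depends on DNA, which stays trapped in the gel and can be stained after digestion. Goat serum and another round of antibodies would therefore add nothing.

The digest also leaves salt and detergent behind, and PBS adds more salt. That matters because ions screen the charges that make the acrylate swell. A gel imaged in PBS would be much smaller than one in water, and unequal rinsing could masquerade as a supplier difference. So the staining belongs before the final expansion. Water washes will remove some DAPI, but densely packed Kenyon cell nuclei should remain easy to outline, and their diameter does not require comparable brightness.

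Poly-lysine grips the negatively charged gel, which stops drift but could also restrain a gel that is still swelling. Mounting only after expansion is complete takes care of that. The sections will grow to roughly 320 µm thick, so putting the tissue face against the glass saves working distance. Nuclei may not swell exactly as the bulk gel does, but with the same cell type and digest on both sides, they are a reasonable ruler for comparing suppliers.

I would rinse the gels in PBS, stain with DAPI at about 1 µg/ml in PBS for 30 to 60 minutes, and then wash both sets in a large excess of deionized water, changing it every 20 minutes until they stop growing, usually after three to five changes. Wick off the surplus, lay each gel tissue side down on a poly-lysine dish, and add a little water once it has stuck to keep it from drying. Image with a water-immersion objective if available, and measure nuclei at their widest plane in the same calyx region as in the DAPI-stained unexpanded section.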